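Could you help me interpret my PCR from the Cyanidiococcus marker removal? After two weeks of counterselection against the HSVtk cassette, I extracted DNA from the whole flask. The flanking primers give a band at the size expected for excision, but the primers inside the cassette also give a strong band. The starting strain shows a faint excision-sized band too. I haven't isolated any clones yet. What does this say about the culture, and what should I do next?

You most likely have a mixture of excised and cassette-bearing cells. The faint starting band could reflect spontaneous excision or a PCR artefact between the repeats. Short products amplify preferentially, so this doesn't establish enrichment, and dead cells can contribute cassette DNA.

1. Clone by limiting dilution, at about 0.3 cells per well, without chloramphenicol. If the flask has died back, wait for regrowth, around week three.
2. Screen 24 to 48 clones with both primer pairs, including starting strain and wild-type controls.
3. Keep those with the excision band, no internal band and restored chloramphenicol sensitivity, then sequence the junction.

In parallel, test the counterselection drug on the starting strain and wild type. If it kills only the marked strain, passage your flask again from a dilute inoculum as a backup. If both grow, change the dose or analogue before screening more. Ganciclovir barely inhibits HSVtk-bearing Cyanidiococcus, so if you used it, reselect with 5-fluoro-2′-deoxyuridine (5-FdU), starting at 10 µg/mL, before cloning.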